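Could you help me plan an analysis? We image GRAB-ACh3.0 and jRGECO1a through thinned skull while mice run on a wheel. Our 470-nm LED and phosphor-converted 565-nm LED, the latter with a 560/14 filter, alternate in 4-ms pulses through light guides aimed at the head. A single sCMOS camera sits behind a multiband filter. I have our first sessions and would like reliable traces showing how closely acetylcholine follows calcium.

Secure the red frames before analyzing anything. Your 565-nm LED also emits around 425 nm, which a 560/14 can let through. This excites the acetylcholine sensor, whose fluorescence then dilutes calcium ΔF/F and can exaggerate the correlation. The amount has to be measured on your rig.

1. Fit a 450-nm longpass to that LED. Image a green-only specimen with it in and out. If the frames dim more than its normal transmission explains, redo your sessions with it installed.

2. Image purified green protein, red protein and buffer at several powers and exposures. At each ratio of off-peak to on-peak energy (power × exposure), fit blank-subtracted off-peak against on-peak fluorescence. The slope at your settings is C.

3. Expect several percent of red fluorescence in the blue-lit frames even now. Unless that is small beside your green signal, calculate F470 − C(red) × F565 before ΔF/F.

4. Vary C and watch for a negative zero-lag dip in the cross-correlation, which suggests oversubtraction. Don't aim for zero, as these signals do covary. Settle doubts with a ligand-insensitive sensor.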